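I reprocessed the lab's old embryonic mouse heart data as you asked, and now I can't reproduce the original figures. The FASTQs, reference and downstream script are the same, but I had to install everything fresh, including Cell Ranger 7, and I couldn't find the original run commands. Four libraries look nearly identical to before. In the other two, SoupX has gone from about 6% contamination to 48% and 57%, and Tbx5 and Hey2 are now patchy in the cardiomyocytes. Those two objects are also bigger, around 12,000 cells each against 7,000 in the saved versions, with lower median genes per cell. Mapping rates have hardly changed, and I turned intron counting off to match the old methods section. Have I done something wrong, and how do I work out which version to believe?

I doubt you've done anything wrong. Most likely, the new run is calling empty droplets as cells in those two libraries. Cell Ranger 7 estimates the expected cell number automatically, whereas earlier versions defaulted to 3,000, and the original run may also have used --force-cells. Extra barcodes full of soup can inflate the SoupX estimate severalfold, which then strips out real Tbx5 and Hey2 counts.

The quickest test is to restrict the new matrices to the old barcodes, recluster and rerun SoupX, still supplying the full raw matrix.

- If contamination returns to about 6%, inspect the extra barcodes. If they form a low peak on a histogram of log UMIs and lack distinct markers, trust the old result and filter them out, or rerun with --force-cells modestly above expected recovery. Try 8,500 if the target was 7,000, raising it if the low peak vanishes, since you may be cutting real cells. Then remove the rest of that peak at each library's trough and rerun SoupX.
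- If some extras form a population with its own markers, keep those, since small cells may have been missed originally. Haemoglobin alone is weak evidence because it is abundant in embryonic soup.
- If contamination stays high, compare SoupX versions and its input clusters. Fall back on estimating it from haemoglobin genes in non-erythroid cells.

Also check Tbx5 and Hey2 in the uncorrected counts, which should closely agree for shared barcodes. If any old output folders survive, _cmdline holds the command and web_summary.html gives the version and original cell count.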